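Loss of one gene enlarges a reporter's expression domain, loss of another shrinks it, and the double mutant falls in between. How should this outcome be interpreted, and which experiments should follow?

The simplest reading is that the genes act in opposition through at least partly independent inputs, one restricting the domain and the other promoting it. Neither is epistatic, which argues against a simple linear pathway, provided both alleles are null.

- Confirm the alleles are null, since residual activity can give an intermediate result in a linear pathway.
- Check when the signal appears and, using optical sections and independent markers, which cells carry it in each genotype. Another labelled tissue could inflate the double mutant's domain and hide epistasis.
- Measure all four genotypes in stage-matched siblings, normalise to tissue size, and test for an interaction with two-way ANOVA. Additivity supports independence.
- Check the endogenous transcript by in situ hybridisation, since reporter protein persists.
- Count cells and assess proliferation and death over time to separate patterning from growth.
- Examine each gene's expression in the other mutant, then mutate candidate reporter binding sites if both encode transcription factors.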